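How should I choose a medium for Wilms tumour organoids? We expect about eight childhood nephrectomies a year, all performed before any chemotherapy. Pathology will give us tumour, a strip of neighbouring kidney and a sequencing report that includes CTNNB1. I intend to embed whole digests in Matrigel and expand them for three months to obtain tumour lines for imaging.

Poor viability after treatment is the usual concern, but your tissue will be untreated. I'd think harder about spending months expanding a digest that contains more than one kind of cell. Any supplement that helps the unwanted kind more gives it an advantage at every passage. You could end up imaging normal kidney.

It's tempting to design a selective recipe from the sequencing report, but adult renal carcinoma shows how that can fail. VHL loss suggests independence from added EGF, yet those tumours generally need it. They rarely have Wnt or TGF-β pathway mutations, yet manage without R-spondin1 and A83-01, which benefit normal kidney. The reason is unknown. For adults, one therefore keeps EGF and drops the other two. For children, that is only a candidate recipe.

Let your paired tissues decide. Make a rich medium and a series that each lack one factor, including those three. Seed equal cell numbers from several tumours and their neighbouring kidney in every version. At two weeks, express organoid counts relative to each sample's rich-medium count, and inspect morphology too. A selective omission should spare the tumour and reduce the normal culture. Try the promising omissions together for several passages, and compare histology, mutations and copy number with the parent tumour before you start imaging.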